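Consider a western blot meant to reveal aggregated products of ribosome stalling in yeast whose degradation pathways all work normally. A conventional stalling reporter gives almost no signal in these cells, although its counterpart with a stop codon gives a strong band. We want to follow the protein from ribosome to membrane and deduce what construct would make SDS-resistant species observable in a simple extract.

Most people would first strip the lysines from GFP and stall it at rare arginine codons. Tracing the signal shows why that is only half a solution.

First, the chain must evade Ltn1, which ubiquitylates lysines. Changing them to arginine, with preferred codons, favours CAT tailing by Rqc2.

Second, and decisively, enough protein must remain for aggregates to be seen. Lysine-free GFP accumulates badly, so expect tails alone. Hence we choose HA-tagged Protein A ZZ, which stays abundant without lysines. We verify this by comparing stop-codon versions with and without them.

Third, stalling must introduce no new lysines. Translated poly(A) would supply them, so we place a hammerhead ribozyme and in-frame GFP after ZZ, without an intervening stop.

Finally, aggregates must reach the membrane. We therefore centrifuge at only 1,000 g for five minutes, boil in SDS and blot the stack as well.

The prediction is a short tailed smear plus a much slower one, both requiring RQC2. This reasoning does not prove each element's contribution, so test any substitution beside the complete design.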